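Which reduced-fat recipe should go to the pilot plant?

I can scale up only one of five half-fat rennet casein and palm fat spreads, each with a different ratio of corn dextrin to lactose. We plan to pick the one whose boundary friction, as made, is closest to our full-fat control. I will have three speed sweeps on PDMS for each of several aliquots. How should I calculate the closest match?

Best answer: Calculate it from first sweeps. In these spreads the boundary peak gets lower and narrower on later sweeps, and differences among the dextrin and lactose blends shrink. Pooling, or dropping sweep one, can therefore make a poor match look close. First confirm that the high peak returns with a fresh aliquot on the same cleaned pins; otherwise, condition them and retest. Then average first-sweep peak heights across fresh aliquots for each recipe, reporting later sweeps separately. Subtract the control's mean, and scale up the recipe with the smallest absolute difference.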